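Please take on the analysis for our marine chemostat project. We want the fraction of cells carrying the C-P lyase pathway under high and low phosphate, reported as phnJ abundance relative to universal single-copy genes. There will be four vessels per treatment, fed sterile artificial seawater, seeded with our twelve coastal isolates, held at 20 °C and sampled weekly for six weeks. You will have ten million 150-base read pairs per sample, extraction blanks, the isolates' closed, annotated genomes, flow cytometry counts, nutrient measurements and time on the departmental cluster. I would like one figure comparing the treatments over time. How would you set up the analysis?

Dividing phnJ by universal single-copy genes is a way to estimate carriers in communities whose genomes are unknown. It works when phnJ reads are recognized reliably, each carrier has one copy, and that copy marks a complete pathway. With twelve closed, annotated genomes, I can read copy number and operon completeness directly, and I have no need for a general database that might miss divergent sequences.

Depth looks adequate. Ten million pairs give three billion bases, or about 750-fold combined coverage for four-megabase genomes. Carriers making up 1% would have roughly sevenfold coverage, noisy for one gene but ample across a genome. Close relatives could share reads, although their distinguishing regions should separate them unless they are nearly identical. Blanks and unmapped reads should expose substantial contamination.

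Growth concerns me more. Cells in much of the ocean divide slowly, so a gene's chromosomal position hardly affects its coverage. Cultured isolates may be replicating more actively, which inflates genes near the origin. If phnJ and the markers sit at different distances from it, a phosphate effect on replication could shift their ratio without changing the carrier fraction. I expect a modest bias, but cannot size it without the dilution rate and gene positions. Differences in chromosomes per cell would remain too, and total cytometry counts cannot assign those to isolates, so the result is an estimate of the cell fraction.

I will map reads competitively to the twelve genomes and calculate the requested length-normalized ratio. From the same alignments, I will also calculate the carriers' share of summed coverage near each isolate's replication terminus, and trust that estimate if the two diverge. The figure will show each vessel's ratio over six weeks, with treatment means and the terminus estimate dashed alongside. Uncertainty will rest on four vessels per treatment, with weeks treated as repeated measurements.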